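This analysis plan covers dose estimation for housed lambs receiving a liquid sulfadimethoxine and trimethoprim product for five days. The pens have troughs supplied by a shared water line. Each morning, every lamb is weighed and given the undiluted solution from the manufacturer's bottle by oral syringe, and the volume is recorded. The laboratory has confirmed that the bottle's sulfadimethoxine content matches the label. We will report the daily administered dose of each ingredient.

We will calculate sulfadimethoxine dose as volume given (mL) times concentration (mg/mL), divided by body weight (kg), and obtain trimethoprim dose from the labelled ratio. That ratio becomes unreliable when a product is mixed into an aqueous stock and pumped through pipework, where the less soluble drug can be left behind. These lambs receive the solution straight from the bottle by syringe, so there is no such opportunity for loss and trough assays are unnecessary. Both doses will be summarised by day as means and ranges and described as amounts administered.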